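A peptide that won't dissolve once it carries a dye is easily written off as an insoluble peptide. Yet it may dissolve perfectly well unlabelled. Why is unknown, and keeping the dye away from the binding motif is no guarantee. Assay designers can label a more tolerant binder instead.

Microbiologists face a similar trap when they attach an enzyme reporter to follow a bacterial protein into host cells. Delivery can be efficient with the reporter at one end and poor at the other, possibly through a masked signal or disturbed folding. In each case, a property of the modified molecule gets attributed to the original.

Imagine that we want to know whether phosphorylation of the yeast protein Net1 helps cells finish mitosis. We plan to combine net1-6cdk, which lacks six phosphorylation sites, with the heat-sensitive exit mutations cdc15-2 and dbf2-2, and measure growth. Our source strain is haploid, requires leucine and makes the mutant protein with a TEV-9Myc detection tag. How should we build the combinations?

The detection tag is our dye or reporter, and its influence could be credited to the missing sites. The analogy gives no direction, but the tagged allele reportedly worsens both exit mutants, suggesting that phosphorylation helps. Untagged, it improves their growth. The reversal is unexplained.

Unlike the microbiologists, we need no label to read our result, so we can drop it altogether. Tagging normal Net1 as a control won't do, because the tag might matter only on the mutant. Copy the mutated region, without the tag, into a wild-type strain's own gene, leaving no marker. Sequence the entire gene, since some substitutions may fail to transfer. Only then cross, germinate at 23°C, and compare double and single mutants below and above each growth limit.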